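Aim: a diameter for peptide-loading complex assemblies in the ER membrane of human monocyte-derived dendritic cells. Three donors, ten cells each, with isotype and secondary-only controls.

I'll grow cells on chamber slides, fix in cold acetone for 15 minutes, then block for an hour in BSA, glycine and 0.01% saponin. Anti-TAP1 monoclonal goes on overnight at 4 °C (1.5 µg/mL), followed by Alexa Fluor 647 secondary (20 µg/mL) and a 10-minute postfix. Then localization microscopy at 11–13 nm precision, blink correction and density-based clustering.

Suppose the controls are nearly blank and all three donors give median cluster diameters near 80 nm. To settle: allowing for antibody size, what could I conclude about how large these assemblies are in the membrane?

My first thought is to subtract the probes. A primary and secondary antibody can put the dye roughly 10 to 20 nm from its epitope, and localization error adds some spread, so an 80 nm cluster might represent an object roughly 40 to 60 nm across. That arithmetic, though, only describes what remained after fixation.

So what does acetone leave? It dehydrates cells, precipitates proteins and extracts membrane lipids without crosslinking anything. TAP is a multipass membrane protein, and I would be disrupting the bilayer that sets its spacing before securing it in place. Separate complexes could collapse together, while existing assemblies could shrink or fragment. Movements of only a few tens of nanometres would be comparable to the whole inferred diameter, and are quite plausible with this treatment, even if the ER looks normal by ordinary microscopy. The postfix comes too late to prevent them.

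I can't take reassurance on this point from the controls. Blank controls support specific staining, and blink correction limits repeated counting, but neither tests whether TAP1 has moved. Three donors would also agree if acetone produced the same artefact each time.

I could conclude only that TAP1 labelling forms clusters of about 80 nm in acetone-fixed cells. Their native diameter, and whether several complexes assemble at all, would remain unestablished. I would repeat the measurement after fixing with about 4% formaldehyde plus 0.1% glutaraldehyde, permeabilising gently afterwards and checking epitope and ER preservation. Directly labelled Fab fragments would also reduce the size correction.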